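An ingredient can matter enormously and still seem to do little, if the experiment already has a source of it.

Protein engineers meet this when they add a specialized enzyme to tobacco cell extract to help insert an artificial amino acid into a protein. With one such amino acid, product appears even when the enzyme is left out, probably because the extract's enzymes can do the job.

Insect biologists meet it when they give germ-free mosquito larvae large helpings of bacteria. Deleting a useful bacterial pathway can then make no difference to how many reach adulthood, probably because the bacteria arrive stocked with nutrients. Neither experiment's deprived group is reliably deprived.

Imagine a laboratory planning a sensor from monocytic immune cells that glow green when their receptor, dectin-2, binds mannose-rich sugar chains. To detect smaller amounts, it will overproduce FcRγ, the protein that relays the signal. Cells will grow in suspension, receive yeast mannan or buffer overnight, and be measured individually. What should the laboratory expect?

This sensor is partly made of the stuff it senses, and a built-in stimulus lifts a control toward the treated samples. Cells come coated in sugar chains, much as the extract comes with enzymes and the bacteria with food. Strengthen the relay, and even the buffer wells are likely to glow, inviting the conclusion that the engineered proteins simply fire by themselves.

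More probably, they are detecting the culture's own sugars, though the evidence comes from a single cell line. The test is two days' growth in 25 mM free mannose, which competes for the receptor, alongside equal galactose, which does not. The wait lets existing fluorescent protein fade. After a further 16-hour mock treatment, mannose alone should have reduced the glow.

The upgraded cells may also shine harder and reach half their maximum at lower doses while becoming noisier and less informative. The laboratory should expose old and new cells to about ten doses and keep those that distinguish them best.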